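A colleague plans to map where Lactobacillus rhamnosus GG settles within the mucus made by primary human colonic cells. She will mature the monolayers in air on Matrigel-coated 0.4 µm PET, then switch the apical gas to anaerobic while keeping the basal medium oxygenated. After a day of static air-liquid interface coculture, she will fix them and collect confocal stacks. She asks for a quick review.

She would have little epithelium left to image. However good these monolayers look in air, anaerobic gas brings damaged patches, and a day with this bacterium leaves most cells dead or detached.

The change that matters is underneath the Matrigel. She should activate 8 µm PET with plasma, aminosilane and glutaraldehyde, gel a thin collagen I layer on it, and dry that into an anchored film before coating. Sheets grown this way remain whole through her exposure. I recommend replacing the membrane and keeping the one-day imaging endpoint.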